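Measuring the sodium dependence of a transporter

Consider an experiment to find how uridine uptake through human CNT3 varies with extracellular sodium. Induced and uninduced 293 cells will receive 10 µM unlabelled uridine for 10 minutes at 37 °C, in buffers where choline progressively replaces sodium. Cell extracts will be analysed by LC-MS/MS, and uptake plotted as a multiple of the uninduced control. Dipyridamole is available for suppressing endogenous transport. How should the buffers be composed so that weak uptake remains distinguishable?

A curve expressed as fold over control needs a wide ratio at its top, since the ratio shrinks as transport weakens. The choice of background inhibitor sets much of that range.

Dipyridamole seems suitable because it blocks both ENT1 and ENT2. In ordinary sodium-containing buffer, however, 5 µM raises the uninduced uridine signal in these cells almost fourfold and the induced signal only about twofold. The series would start with half its available ratio, despite the larger peaks.

Use the selective ENT1 inhibitor nitrobenzylthioinosine (NBMPR) at 50 nM, delivered together with the uridine. Controls stay about as low as without inhibitor, and the ratio under standard conditions is a little above twenty. An inhibitor-free buffer is almost as good.

Prepare replicate induced and uninduced wells at every sodium concentration, stop uptake with cold washes, and calculate:

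Fold uptake = mean induced signal ÷ mean uninduced signal in the same buffer.

Hold NBMPR at 50 nM throughout the series, and plot these matched ratios against sodium concentration.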